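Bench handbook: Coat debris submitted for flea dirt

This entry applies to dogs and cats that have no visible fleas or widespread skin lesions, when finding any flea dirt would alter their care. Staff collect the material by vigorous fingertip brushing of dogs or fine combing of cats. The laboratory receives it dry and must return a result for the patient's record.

1. Process even clean-looking samples, because inspection by eye is unreliable.
2. Discard hair and bloody crusts, since crusts can mimic a positive.
3. Make two equal portions before adding liquid, as neither test can reuse the other's material.
4. Scatter one across white blotting paper, add three water drops and allow ten minutes' drying. Never skip this for dogs: slides alone may miss about half of detectable cases, mainly those with traces. In combed cats, which tend to yield more dirt, the gap is small.
5. Scan the other in liquid paraffin at ×40 total magnification, working in rows so that nothing is skipped. Look for dark red, round or comma-shaped particles.
6. Tap the paper from behind to uncover reddish halos left by dissolved blood.
7. Enter "present" for any halo or characteristic particle, since scarce dirt may reach only one portion. Enter "not detected" when both are clear.
8. Request a check for bleeding skin after paper-only positives. Their accuracy is not well established, so keep both readings for audit.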